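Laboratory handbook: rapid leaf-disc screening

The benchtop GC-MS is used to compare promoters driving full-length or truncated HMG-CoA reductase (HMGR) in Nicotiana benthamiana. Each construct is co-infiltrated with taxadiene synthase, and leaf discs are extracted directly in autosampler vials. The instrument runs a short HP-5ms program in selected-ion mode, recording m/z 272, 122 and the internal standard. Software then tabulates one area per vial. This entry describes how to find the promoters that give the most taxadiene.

1. Include each HMGR construct without synthase, as well as synthase-only and empty-vector discs. HMGR, above all the truncated version, induces a leaf compound that can masquerade as extra taxadiene. Empty vector cannot reveal this.
2. Begin with full scans at m/z 30–300. Both substances produce 272, 257, 122 and 107, so the usual two channels cannot establish identity.
3. Display 218, 203, 175 and 147 alongside those channels. These ions flag the leaf compound, expected about 0.1 minute earlier. Check the peak front against the HMGR-only and reference taxadiene spectra.
4. If both are there, combine HMGR-only and synthase-only extracts and change the ramp or column until they separate. A short program may hide both within one integration window.
5. Resume selected-ion screening only afterward, retaining the four diagnostic ions, because the interference can vary between batches.
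6. Enter merged peaks as undetermined. Do not subtract the control, since the synthase might alter the background.
7. Score a hit only when the isolated peak grows, requires the synthase, and matches taxadiene in full scan.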